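Have you ever wondered how we know what a cochlear implant conveys to the brain? One test looks for a brain wave when steady pulses begin to waver. With gentler wavering that wave usually vanishes, and nobody knows why, yet other brain activity often keeps time with the rhythm. Insisting on one particular response makes real effects seem absent.

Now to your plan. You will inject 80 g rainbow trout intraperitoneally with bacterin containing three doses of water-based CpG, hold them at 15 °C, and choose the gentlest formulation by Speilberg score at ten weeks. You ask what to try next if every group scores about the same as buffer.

Such a tie would rest on one response as well, and effects expressed in other ways couldn't break it. Adhesions are your missing brain wave, although here we know why the test fails. The scale brings in pigment only at grades 5–6, whereas trout develop it without adhesions, even with bacterin alone. You might wrongly decide that dose makes no difference.

The hearing researcher can reanalyse the same recording, but you will need earlier fish, because swelling can be gone by ten weeks. Add a three-week sample, with antigen-only, uninjected and oil-adjuvanted groups. Give pigmentation and adhesions their own 0–3 grades. Please also record distension and abdominal fluid, which CpG can cause while every score stays low. Finally, fix the injection site and organs, and use martius scarlet blue to compare microscopic fibrin with that in your controls.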